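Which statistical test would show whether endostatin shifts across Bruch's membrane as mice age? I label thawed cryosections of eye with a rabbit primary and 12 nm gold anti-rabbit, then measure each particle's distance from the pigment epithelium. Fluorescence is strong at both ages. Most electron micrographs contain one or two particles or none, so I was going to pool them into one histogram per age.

Relabel with three layers before testing anything: rabbit primary, unconjugated goat anti-rabbit IgG, then gold anti-goat. Wash between layers and block with IgG-free BSA, never goat serum. Strong fluorescence with so little gold suggests that the bulky conjugate barely enters this dense matrix, so your pooled histograms could largely reflect access and background. The bridge may reach buried primaries and offer more accessible sites. Evidence across targets is thin, so check counts against two-layer, no-primary and no-bridge sections. Then compare positions mouse by mouse, trusting only shifts well beyond 10–20 nm.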